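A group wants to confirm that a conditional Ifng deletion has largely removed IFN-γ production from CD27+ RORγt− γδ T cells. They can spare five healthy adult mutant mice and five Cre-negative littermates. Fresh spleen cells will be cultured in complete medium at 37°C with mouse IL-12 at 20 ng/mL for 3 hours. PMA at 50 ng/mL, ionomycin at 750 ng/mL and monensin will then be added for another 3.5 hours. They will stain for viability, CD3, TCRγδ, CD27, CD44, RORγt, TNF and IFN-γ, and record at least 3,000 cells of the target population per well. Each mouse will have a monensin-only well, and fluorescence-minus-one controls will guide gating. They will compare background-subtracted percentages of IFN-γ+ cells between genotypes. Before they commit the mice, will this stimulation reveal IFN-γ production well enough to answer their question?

The experiment depends on a strong response in the Cre-negative cells, since a loss can only be measured against production that is clearly present. CD27+ RORγt− γδ T cells are well suited to this. Many acquire the capacity to make IFN-γ during thymic development, so healthy mice need no immunization to supply responders. PMA and ionomycin bypass the antigen receptor, and the proposed doses and 3.5 hours with monensin are within the usual range for accumulating detectable cytokine.

IL-12 alone for three hours would be a weak stimulus, particularly without IL-18, but here it only precedes the main one and should, if anything, favour IFN-γ production. Any cytokine secreted before monensin is added will be lost, which matters little because the strongest synthesis occurs afterwards. The exposure to monensin is short enough to limit toxicity, and dead cells will be excluded.

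Stimulation can lower surface CD3 and TCR staining, but over this interval the population ordinarily remains identifiable, and both genotypes receive the same treatment. A more misleading possibility is that the mutants have fewer of the CD44-high cells that respond most readily, or that their cultures simply fail to activate. Either could imitate a successful deletion. The panel already addresses both, since CD44 will show a change in composition and TNF will show whether the cells responded. Monensin captures TNF less efficiently than brefeldin A does, but it should retain enough for that comparison.

The numbers are also adequate. Even if only 20% of control cells responded, 3,000 events would contain about 600 positives, against about 60 after a 90% loss. That gap far exceeds counting error, and five mice per genotype should separate it from ordinary variation between animals. The monensin-only wells and gating controls will establish the background.

The exact control percentage cannot be predicted, but it is very likely to be high enough to expose a large loss. The stimulation is suitable, and the group should commit the mice with the protocol unchanged.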